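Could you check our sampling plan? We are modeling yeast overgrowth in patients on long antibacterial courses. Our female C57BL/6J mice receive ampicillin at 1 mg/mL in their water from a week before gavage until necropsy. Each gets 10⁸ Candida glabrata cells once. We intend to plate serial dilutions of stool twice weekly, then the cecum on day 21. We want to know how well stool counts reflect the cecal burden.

Your serial dilution plan is suitable. Sparse counts and clearance are chiefly concerns when the resident bacteria must stay intact. On plain water, three-week carriage at around 10³ CFU/g of cecum rests on evidence from one facility, while mice elsewhere can lose the yeast within days. Such work needs an untreated pilot with sensitive plating.

Your mice drink ampicillin throughout, and a disturbed microbiota is the condition you mean to model. Expect higher burdens and proceed as usual.

1. Keep separately housed, saline-gavaged controls on the same ampicillin water.
2. Weigh and homogenize each sample, then spread tenfold dilutions on chromogenic Candida agar. Because burdens vary among labs, use a broad series at first to check your own range.
3. Choose countable plates and calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample).
4. Collect the last stool just before necropsy, and compare its log CFU/g with the cecal value from the same mouse.

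State your conclusions as applying to ampicillin-treated animals.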